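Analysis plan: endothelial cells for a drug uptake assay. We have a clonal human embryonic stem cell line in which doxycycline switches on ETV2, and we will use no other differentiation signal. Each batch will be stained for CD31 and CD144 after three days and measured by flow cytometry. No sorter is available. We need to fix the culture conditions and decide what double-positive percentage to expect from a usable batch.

Most people would seed sparsely and use Advanced DMEM/F12, as for mesoderm differentiation, but that can leave only about a third of cells double-positive. It contains insulin, which lowers purity, although insulin is not the whole explanation. We will instead seed about 2 million cells per well of a six-well plate. The next day, at near confluence, we will rinse and give plain, insulin-free DMEM/F12 with 1 µg/mL doxycycline, renewed daily. We expect over 95% at 72 hours, with fewer cells than we plated. Clones may differ, so we will confirm this in three independent runs.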